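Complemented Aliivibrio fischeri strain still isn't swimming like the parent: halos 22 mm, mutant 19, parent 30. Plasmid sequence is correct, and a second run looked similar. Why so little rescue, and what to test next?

You've recovered only about a quarter of the deficit (3 of 11 mm). My first suspicion is the cost of the plasmid and its antibiotic, unless your parent and mutant already carry empty vector. If they do, the wrong expression level is my best bet.

1. Plasmid burden or selection may be shrinking the halo and hiding good rescue. Compare strains carrying the same backbone on the same medium, and check their growth in broth.
2. Expression may be too high or too low. Flagellar genes and their regulators are sensitive to dose, and a correct sequence doesn't guarantee expression. Check that the insert includes a promoter and ribosome binding site, since a gene from within an operon often lacks its own promoter. Titrate an inducible version, or insert a single copy with its native promoter at the Tn7 site.
3. The mutation may be polar on downstream genes, particularly if it is an insertion. Check their transcripts by RT-qPCR, then supply the rest of the operon or make an in-frame deletion.
4. The plasmid may be getting lost. Streak from the halo edge without selection and patch about 50 colonies onto antibiotic. Vectors derived from pES213 are usually stable in this species.
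5. A second mutation may contribute. Test an independently made mutant, or sequence the mutant and parent genomes.

The most informative next experiment is to put the parent and mutant, each with empty vector and with the complementing plasmid, on the same plate. Use tryptone seawater medium with 0.25% agar at 28°C, inoculate equal volumes at matched OD, and measure hourly from about four to eight hours. Use three independent transconjugants, and compare expansion rates, which removes differences in lag.

If the parent with empty vector falls to about 22 mm and the mutant with vector falls well below that, your complementation is working. If only the complementing plasmid slows the parent, suspect overexpression. If neither does, pursue low expression and polarity.

Should it remain unclear, restore the wild-type allele at its native locus. Full recovery rules out a second mutation, although it won't exclude polarity.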